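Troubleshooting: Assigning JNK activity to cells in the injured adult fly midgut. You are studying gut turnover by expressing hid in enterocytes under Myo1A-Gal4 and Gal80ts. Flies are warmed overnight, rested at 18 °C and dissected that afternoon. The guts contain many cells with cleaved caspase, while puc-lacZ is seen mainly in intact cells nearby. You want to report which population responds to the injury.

A quick conclusion that only surviving cells activate JNK could omit dying cells that have already lost their reporter. Advanced apoptosis depletes the signal, and long induction gives many cells time to reach that stage.

Shorten the pulse first, even though fewer enterocytes will die. Try 6 h at 30 °C, then collect guts after 0, 6, 12 and 24 h at 18 °C, each with equally treated flies lacking hid. Keep the recovery period, because the reporter takes hours longer to appear than active caspase. Look for a time when cells carry both signals. Caspase alone calls for more recovery, whereas extensive death with labeling confined to survivors calls for a still briefer pulse.

Label the driver's cells with GFP and assess caspase independently. An intact GFP-positive enterocyte may be answering its own Hid rather than a neighbor.

The guide of roughly 6 h each for pulse and recovery comes from qualitative wing disc imaging. Let your series set the timing for gut, and check it afresh for phospho-JNK staining.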